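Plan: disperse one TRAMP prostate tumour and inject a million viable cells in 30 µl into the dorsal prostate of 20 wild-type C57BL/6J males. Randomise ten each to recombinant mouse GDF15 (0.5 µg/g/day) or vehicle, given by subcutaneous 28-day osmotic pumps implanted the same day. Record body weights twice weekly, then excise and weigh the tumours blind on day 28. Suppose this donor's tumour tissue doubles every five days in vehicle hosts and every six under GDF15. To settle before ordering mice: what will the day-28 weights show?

Over 28 days, vehicle tumours will double 5.6 times and GDF15 tumours about 4.7 times, giving roughly 49-fold and 25-fold expansion.

Because the pumps go in on injection day, GDF15 could also reduce engraftment, which a final weight cannot distinguish from slower growth. To mimic this whole difference, it would have to halve the surviving inoculum. Nothing here suggests such a loss, and your assumed doubling times already produce the gap. Any smaller loss would widen it somewhat. A delayed-start arm is only needed if you want to claim an effect on established tumours.

Tumour size also matters. A million cells weigh roughly 1 to 2 mg, implying final masses of around 50 to 100 mg and 25 to 50 mg, or less after early cell loss. Including 10 mg of normal prostate in each specimen would move the ratio from about 0.52 to around 0.6, narrowing the difference without erasing it.

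Expect the GDF15 tumours to weigh about half as much as the controls. Go ahead, dissect to consistent margins, and report absolute tumour weights alongside body weights, since GDF15 suppresses appetite and the treated mice will probably be lighter.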